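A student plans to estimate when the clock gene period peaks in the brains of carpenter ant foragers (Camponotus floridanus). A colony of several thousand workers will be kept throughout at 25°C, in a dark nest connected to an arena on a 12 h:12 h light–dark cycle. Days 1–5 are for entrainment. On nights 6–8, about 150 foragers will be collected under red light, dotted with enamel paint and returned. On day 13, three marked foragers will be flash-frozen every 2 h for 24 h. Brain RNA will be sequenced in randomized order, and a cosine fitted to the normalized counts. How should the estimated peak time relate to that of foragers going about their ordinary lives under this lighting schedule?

Let's follow an ant from the arena to the freezer and ask what could move her clock. First we catch her at night under red light. Ants are relatively insensitive to deep red, so that is a weak timing cue, but capture also arouses her and may alarm her nestmates. Could three nights of this leave the colony out of phase? To matter, a shift would need to persist at roughly an hour or more on day 13. We are briefly handling only a few percent of the workers, then allowing about five days under an unchanged light cycle, with thousands of undisturbed nestmates. Any small shift should have faded. The dark nest does not prevent this, because foragers see the light cycle on their trips outside, as they ordinarily would.

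Next we add enamel paint, which brings solvent, odour and a little weight. It could provoke grooming or aggression, or block light if it covered the eyes. A small dot on the thorax or gaster dries quickly, though, and gives no daily timing signal. Some ants will lose their marks or die, but we need only 36 of the 150, and most survivors should still be foragers a week later.

Finally we collect and freeze them. Repeated visits could disturb those still waiting, but removing three ants at a time, using red light in the nest and at night, is a small stimulus. Freezing within minutes leaves little time for period RNA to change, and randomized sequencing keeps run order from masquerading as time of day.

We should therefore expect the fitted peak to match that of ordinary foragers under this schedule, with no appreciable systematic shift from marking. If the rhythm is clear, the uncertainty should be roughly an hour or two, and we can report the peak relative to lights-on.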